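Sequencing the virus in an artificial bloodmeal is meant to tell you how much diversity a mosquito swallowed. But some batches carry an excess of rare G-to-U changes, probably from oxidation in the blood. These pass the quality filters and count as variants, so the starting population looks richer than it was.

Now think of ecologists surveying plots for pikas by their calls, droppings and food piles. Occasionally an old dropping looks fresh, or a neighbour's call seems to come from inside the plot. Over many visits, empty plots acquire residents on paper, and each kind of sign misleads at its own rate.

In both cases, small errors get many chances to pass as findings, and some classes of observation are worse than others.

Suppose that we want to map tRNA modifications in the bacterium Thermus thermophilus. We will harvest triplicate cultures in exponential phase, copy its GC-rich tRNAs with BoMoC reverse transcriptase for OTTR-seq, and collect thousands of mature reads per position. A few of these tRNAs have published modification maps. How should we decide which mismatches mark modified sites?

Our unmodified positions are the empty plots, and the four reference bases are four kinds of sign. No analogy tells us which is least trustworthy. That comes from experience with archaeal tRNA, where apparently unmodified G and C often exceed 5% mismatch and pass even a base-specific test. In a bacterium, we should suspect that a single 5% rule would invent modifications too.

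So check. Plot rates on a log scale for each base, using the published maps to separate known modifications from other sites. We can't simply discard a suspect class, as one might with G-to-U calls, because many real modifications sit on G. Instead, give each base its own bar. Require adjusted p < 0.05 against that base's 75th-percentile rate, and start with cutoffs of 10% for G and C and 5% for A and U. Raise any cutoff that much of the background exceeds, and keep significant sites beneath it as moderate-confidence candidates.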